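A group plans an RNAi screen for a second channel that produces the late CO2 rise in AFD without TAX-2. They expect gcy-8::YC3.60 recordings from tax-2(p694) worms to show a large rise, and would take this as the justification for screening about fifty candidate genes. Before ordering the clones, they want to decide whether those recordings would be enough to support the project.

**1. Would a large rise in p694 establish a TAX-2-independent channel?**

No. The rise grows in this promoter mutant but disappears from recordings of the null, ot25. The promoter allele probably leaves some function in AFD, so the screen could be chasing a response that needs TAX-2.

**2. What should they measure first?**

They should image both mutants with the same sensor and matched wild type, keeping and genotyping dim animals. Each phase needs its own score. For the rise, calculate (Rf − R0)/R0, using the YFP/CFP ratio in the last 30 seconds before onset as R0 and the pulse's last 30 seconds as Rf.

**3. Would a missing rise in ot25 settle the matter?**

It would not, because the null's dim sensor could conceal it. They need same-session wild type dimmed to that signal at the same exposure. If this loses the rise, they should try a brighter, tax-2-independent reporter. Otherwise the loss is biological, and AFD-specific rescue tests whether it arises there or reflects background or other neurons. They should postpone the screen, since p694 alone cannot justify it.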